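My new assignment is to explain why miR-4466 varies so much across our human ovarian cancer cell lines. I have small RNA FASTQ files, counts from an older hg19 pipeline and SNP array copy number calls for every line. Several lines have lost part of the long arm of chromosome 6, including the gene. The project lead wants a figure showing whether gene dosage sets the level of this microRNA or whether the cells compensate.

Most people would regress the counts on chromosome 6 copy number and call a flat line compensation. That assumes the RNA comes from there. However, miR-4466 also matches the transcribed spacer of ribosomal DNA, most of which is absent from hg19, so a flat line could simply reflect another supplier.

I will look up the mature sequence in a complete assembly, then recount against an entire ribosomal unit, the annotated locus and housekeeping genes, allowing multiple hits and removing the ribosomal filter. Reads confined to shared sequence stay unassigned. Longer reads can show which locus is transcribed, but cannot prove which yields mature RNA. Dividing counts by repeat number will not help, because many copies are silent.

The informative experiment is to delete the annotated hairpin in one expressing line, verify it by sequencing, and measure mature RNA. The clone-to-parent ratio estimates the share made elsewhere. Published evidence on ribosomal origin points both ways, so I need that check. Until then, my figure will mark the source as unresolved and make no claim about compensation.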